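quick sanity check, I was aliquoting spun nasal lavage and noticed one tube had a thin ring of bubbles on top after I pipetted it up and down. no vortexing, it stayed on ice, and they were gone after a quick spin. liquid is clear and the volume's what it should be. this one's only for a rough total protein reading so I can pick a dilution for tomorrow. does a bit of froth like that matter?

No, that's fine, so go ahead and use it. A thin ring of bubbles is normal when you pipette something containing protein and mucus. Prolonged foaming can denature proteins, but this little won't affect a rough total protein reading, especially with the liquid clear and the volume unchanged.

Just check that there are no bubbles in the well or cuvette when you read it, since those do distort absorbance. If there's enough sample, run it neat and at 1 in 5 so that one reading is likely to land on the standard curve for choosing tomorrow's dilution.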